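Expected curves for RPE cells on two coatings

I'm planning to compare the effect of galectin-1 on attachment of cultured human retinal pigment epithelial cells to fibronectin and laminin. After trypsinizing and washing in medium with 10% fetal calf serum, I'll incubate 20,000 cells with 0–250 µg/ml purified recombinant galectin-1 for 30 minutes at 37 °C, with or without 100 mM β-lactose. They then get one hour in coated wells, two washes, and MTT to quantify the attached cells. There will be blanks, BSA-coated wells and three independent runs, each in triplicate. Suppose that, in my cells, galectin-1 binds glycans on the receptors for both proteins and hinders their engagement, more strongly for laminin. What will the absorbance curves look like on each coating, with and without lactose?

MTT reports the reducing activity left in a well, so I am measuring the number of retained cells multiplied by their metabolic activity. Could galectin-1 lower that without blocking attachment? It can kill some cells, notably activated T cells, and lactose might prevent that too, so rescue alone would not exclude toxicity. But it would have to disable a large share of these robust epithelial cells after only 90 minutes of exposure, followed by washing, which seems unlikely. If toxicity were the only effect, I would also expect similar proportional losses on both coatings, and with no effect at all I would see flat curves.

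Galectin-1 can also cross-link glycans, clumping cells or bridging them to laminin. That could bend the curves at high doses, but bridging would have to outweigh the supposed receptor blockade to reverse them. A look at the suspensions and BSA wells would reveal substantial clumping or nonspecific sticking.

Lactose at 100 mM adds roughly a third to the medium's osmolarity. Brief exposure might lower the baseline modestly, but the lactose-only wells measure that, so I would normalize each series to its own zero-galectin value.

Without lactose, I expect absorbance to fall with increasing galectin-1 on both coatings, dropping earlier or proportionally further on laminin, and possibly levelling off above the BSA background. With lactose competing for the lectin, both curves should stay nearly flat, close to their zero-galectin values. The coatings may start at different absorbances, so the stronger laminin effect will be clearest as a percentage of control.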